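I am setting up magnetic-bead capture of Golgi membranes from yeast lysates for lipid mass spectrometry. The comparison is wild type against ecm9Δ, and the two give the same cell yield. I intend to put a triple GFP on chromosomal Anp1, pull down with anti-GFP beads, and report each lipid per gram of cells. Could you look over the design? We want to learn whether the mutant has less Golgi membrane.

Use Yol107w-3×EGFP as the bait. This C-terminal fusion is tolerated in both backgrounds and is suitable for Golgi purification.

Beads recover only membranes carrying enough bait. Anp1, like most Golgi glycosyltransferases, is reduced in the ecm9Δ Golgi, so poor capture could look like a shortage of membrane. A short epitope would have the same weakness. You might also be unable to construct the strain, probably because a bulky tag further burdens an impaired mannosylation pathway. Equal cell yields do not rule this out. Mnn9 and the GDP-mannose transporter Vrg4 belong to that pathway too, so neither is an independent alternative.

Tag the two strains in parallel, with SEC7 as a transformation control. Blot the input, bound and unbound fractions to compare bait abundance and capture efficiency, because tolerating a tag does not guarantee equal recovery. Yol107w's distribution among cisternae is not settled, so image it against Anp1 in wild type and against Sec7 in both strains. Attribute a lipid difference to the deletion only if adding ECM9 back reverses it.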